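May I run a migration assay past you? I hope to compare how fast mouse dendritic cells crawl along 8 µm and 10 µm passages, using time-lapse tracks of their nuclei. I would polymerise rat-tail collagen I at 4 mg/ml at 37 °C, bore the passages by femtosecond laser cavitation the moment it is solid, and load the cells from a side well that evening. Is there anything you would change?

Put a day between polymerising the collagen and boring the passages. Your cells go in afterwards, so what governs fabrication is the gel, and in this one, cell-sized passages made right after setting close when the bubbles collapse. You would be left without the two widths you want to compare. Passages made 24 hours later remain open. Prepare the gels the day before, keep them under medium for those 24 hours, and then write both widths and load your dendritic cells once the bubbles have cleared.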